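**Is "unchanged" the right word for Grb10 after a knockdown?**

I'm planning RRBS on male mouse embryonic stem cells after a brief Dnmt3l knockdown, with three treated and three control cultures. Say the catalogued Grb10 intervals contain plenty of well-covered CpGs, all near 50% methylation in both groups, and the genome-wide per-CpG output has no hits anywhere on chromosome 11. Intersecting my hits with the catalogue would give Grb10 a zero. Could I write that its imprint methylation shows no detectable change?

**Best answer**

Yes, that would be the right reading.

A low overlap count misleads when a locus has hits that the intersection throws away. That happens in RRBS of mouse embryonic stem cells lacking maternal DNMT3L, where about half to nearly all of the hypomethylated CpGs at Grb10 and Zac1 sit between or just past the WAMIDEX intervals.

Your genome-wide output, however, would have no hits on chromosome 11, which carries Grb10. There would be nothing for the intersection to throw away, and the count would be zero wherever anyone drew the boundaries. You would also have direct evidence that the imprint is still there. Well-covered CpGs near 50% in both groups are what you expect when one parental allele remains methylated, so the zero would not be a product of missing reads.

Use the catalogue coordinates as they stand. Give the number of CpGs tested and the mean for each group, and write that Grb10 imprint methylation shows no detectable change after the knockdown.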